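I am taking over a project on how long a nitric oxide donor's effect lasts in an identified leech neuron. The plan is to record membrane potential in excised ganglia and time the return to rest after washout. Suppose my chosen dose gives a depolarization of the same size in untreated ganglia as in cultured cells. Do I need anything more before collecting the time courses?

I would add synthase inhibitors if a response present in culture went missing in tissue, as happens with Helisoma B19, where the ganglion's own NO production masks the donor's effect. My neuron would be responding fully in both places, so there is nothing to uncover. Blocking the enzyme would only alter the preparation I want to describe. I will record a steady baseline, apply the donor, wash it out and time the recovery, all in untreated ganglia.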